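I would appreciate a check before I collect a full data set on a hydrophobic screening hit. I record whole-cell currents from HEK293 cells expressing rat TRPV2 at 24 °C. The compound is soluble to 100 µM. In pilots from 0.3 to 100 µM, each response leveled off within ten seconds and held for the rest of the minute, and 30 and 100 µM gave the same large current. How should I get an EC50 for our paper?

The standard approach is an ascending series at room temperature followed by a Hill fit, and its weakness is that it assumes each response has finished developing. With a weak, poorly soluble agonist of rat TRPV2, currents can be tiny and, even after sensitization, keep growing for minutes. That situation calls for one agonist-free heat ramp to about 60 °C and then recording at 42 °C.

Your responses settle within ten seconds, even at low concentrations, and reach their maximum below the solubility limit. Go ahead at 24 °C. Heating would stress the seal and change the state of the channel without solving any problem you have.

1. Keep your solutions the same across cells, and match the solvent content at every concentration. Calcium-free solutions with 5 mM EGTA in the bath and 10 mM in the pipette are suitable.
2. From a holding potential of 0 mV, run a ramp from −100 to +100 mV at 0.4 V/s once a second until the baseline is stable.
3. Perfuse 0.3, 1, 3, 10, 30 and 100 µM. About 30 seconds each should be ample, but confirm the plateau before switching. Extend the series downward if the first response is already substantial.
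4. Average the last few sweeps at each concentration and subtract the baseline. Wash out at the end to check recovery.
5. Run vehicle applications and untransfected cells on the same schedule.
6. Fit each cell with I = Imax/[1 + (EC50/c)^h], where c is the concentration and h is the Hill slope. Treat −100 and +100 mV separately.

Make sure that several points lie on the rising part of the curve, and add intermediate concentrations if needed. Then report the EC50 with its variation among cells, the voltage and the recording temperature.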